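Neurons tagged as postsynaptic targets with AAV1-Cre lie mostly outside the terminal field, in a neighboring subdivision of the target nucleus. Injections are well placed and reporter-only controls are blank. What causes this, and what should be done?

The likeliest cause is retrograde labeling: the neighboring subdivision projects to your injection site, and its terminals took up AAV1-Cre. Good placement and blank reporter controls don't exclude this, so don't treat these cells as postsynaptic yet. I'd consider the causes in this order:

1. The cells project to the source. Inject CTB at the same coordinates and look after a week. Backfilled cells concentrated in that subdivision strongly support this, as do reporter-filled axons at the source in your existing sections. To exclude them, add a retrograde Flp virus at the source and use a Cre-on/Flp-off reporter, checking how complete the subtraction is.
2. The reporter missed the terminal field or favored its neighbor. If you deliver it by virus, you only see Cre where that virus infects, which can also exaggerate a retrograde population. Mix in a constitutive marker of another color with the same capsid, then adjust coordinates or serotype if coverage is uneven.
3. The cells receive real input on dendrites that reach into the terminal field, or from axons too faint to see. Amplify the axonal label by immunostaining and follow the filled dendrites. If recordings confirm input, keep these cells as targets.

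Start with the existing sections and CTB. Count tagged cells, boutons and CTB cells in equal areas of both subdivisions, within the reporter's spread. Tagged cells distributed like CTB suggest retrograde labeling, while a strong shift toward the bouton pattern supports transsynaptic spread. This only helps if the bouton and CTB patterns differ. The deciding test for input is to express ChR2 in the source and patch tagged cells in both subdivisions, using 1 µM TTX and 100 µM 4-AP. Around ten to fifteen cells per group should reveal a large difference, with those inside the terminal field serving as your positive control.

If the connection is reciprocal, AAV1-Cre may still label mainly recipients, but this doesn't hold everywhere, so check the distributions for each pathway. Lowering the titer tends to sacrifice transsynaptic labeling. Keep it near 1e13 vg/mL and confine about 50 nL of reporter to the terminal field. If neither that nor subtraction gives clean labeling, use a subdivision-specific driver line or identify recipients by their optogenetic responses.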